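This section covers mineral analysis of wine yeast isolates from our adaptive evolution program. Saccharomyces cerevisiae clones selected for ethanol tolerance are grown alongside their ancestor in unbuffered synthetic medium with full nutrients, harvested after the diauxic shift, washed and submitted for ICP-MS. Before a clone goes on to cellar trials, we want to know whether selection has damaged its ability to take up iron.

Never clear a clone on its iron content alone. A high-affinity uptake defect can show up solely as extra molybdenum, with Fe, Cu, Co, Mn and Zn all within the normal range.

1. Validate the readout. Check that cellular Mo is quantifiable, then run FET3, FTR1 and CTR1 deletions and the iron-limited ancestor through the whole procedure, noting Mo, Fe and Cu. The evidence for an isolated Mo rise is slim and may not extend to wine strains. Do not assume it holds in grape must, buffered medium or iron-poor medium.

2. Submit four cultures of each clone, because about half of the true hits may be lost without replication.

3. Request Mo, Fe, Cu, K, Mn, Mg, P, S and Zn, with Co and Cd when the medium contains them. The additional elements help distinguish causes.

4. Normalize for biomass and plate so that these do not pass for strain differences. Calculate Z = (clone value − ancestor median) / robust SD.

5. Flag Mo at or above 3.5, and independently flag Fe or Cu at or below −3.5. Laboratories differ over which element moves in uptake mutants, so any one is enough. Adjust the limits to recover controls at an acceptable false discovery rate.

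6. Log high Mo as suspected iron deficiency, whether Fe is low or normal. Include copper supply among the causes, since iron uptake depends on it. If K and Mn are also low, favor mitochondrial dysfunction, the principal alternative. If Mg, P and Co are low, consider the vacuolar ATPase.

7. Confirm with growth under iron chelation, iron-regulon induction, and restoration of growth and Mo by iron or copper. This is necessary because certain mitochondrial and transcription mutants also raise only Mo. Leave molybdate and sulfate transport until afterward.

8. Test respiration on glycerol with and without each supplement, since metals will not rescue a clone that has lost its mitochondrial DNA. Note spent-medium pH, because acidity is a possible, unproven cause of Mo accumulation.

9. Give unflagged finalists a chelator test as well, because many iron-related defects do not change Mo.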